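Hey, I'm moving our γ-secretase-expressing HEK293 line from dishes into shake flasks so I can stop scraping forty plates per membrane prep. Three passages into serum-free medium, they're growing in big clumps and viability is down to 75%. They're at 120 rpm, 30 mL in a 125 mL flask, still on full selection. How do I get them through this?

Take them off selection for now, since antibiotics hit harder without serum. Let the big clumps settle for a minute or two, spin the suspended cells gently, and reseed at 0.5 million viable cells/mL with anti-clumping agent at about 1:500. Add 0.1% Pluronic F-68 if the medium lacks it.

Your volume and speed are fine for a 19 to 25 mm orbit. Split before 2 million/mL and allow another two or three weeks. If viability keeps falling, add back 1 to 2% serum and wean gradually, keeping a few dishes as insurance.

Once viability holds above 90% for three passages, bank cells and restore selection, starting at a quarter to half strength. Check γ-secretase activity against your adherent membranes before scaling up.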